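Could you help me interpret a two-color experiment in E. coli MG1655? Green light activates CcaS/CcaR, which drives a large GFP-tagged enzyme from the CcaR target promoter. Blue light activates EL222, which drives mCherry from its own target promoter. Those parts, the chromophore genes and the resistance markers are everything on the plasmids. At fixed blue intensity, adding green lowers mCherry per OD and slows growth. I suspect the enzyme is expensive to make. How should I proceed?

Test your burden explanation by weakening the enzyme's ribosome binding site and repeating the same light treatments. If making the enzyme is responsible, both mCherry and growth should recover as enzyme production falls.

A different reading would be needed if either circuit contained a λ cI inverter. The repressor is then most abundant when its output is off, and it can lower a neighboring reporter in the very condition used as the unloaded baseline. Your two activators drive their outputs directly, and nothing in this strain supplies cI. The culture without green is therefore a reasonable low-load reference, and there is no inverter to remove.

Hold blue constant, apply several green intensities including zero, and sample biological replicates at comparable densities. Subtract backgrounds and calculate the fractional loss as 1 − (mCherry per OD with green)/(mCherry per OD without green). Plot that loss against the GFP signal and growth rate. Include a strain carrying only the blue circuit to check for a direct effect of the green lamp. If the loss tracks enzyme production, report burden and use the lowest expression that meets your needs.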